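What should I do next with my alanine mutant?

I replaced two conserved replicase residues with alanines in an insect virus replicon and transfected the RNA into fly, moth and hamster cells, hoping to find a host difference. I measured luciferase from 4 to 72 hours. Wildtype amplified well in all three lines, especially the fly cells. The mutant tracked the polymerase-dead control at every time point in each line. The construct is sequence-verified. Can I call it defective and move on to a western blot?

Yes, go ahead with the blot.

Host comparisons need an extra step when a mutant fails in one line but produces signal in another. The viral polymerase makes mistakes, so a genome that regains the original residues can outgrow the mutant and supply the light. In that case, you would sequence RNA from the cells with signal before saying that they tolerate the change.

Your mutant never rose above the polymerase-dead control anywhere. There is no replication signal whose source needs identifying, and sequencing would mostly return the transcript you put in. Wildtype worked in every line, so each could support the assay.

Report that the substitutions reduce replication below detection in all three lines. The open question is whether the residues perform a particular job or the alanines simply destabilize the protein. Compare mutant and wildtype protein using constructs that cannot replicate, since amplification would otherwise give wildtype far more template. Similar amounts would argue against gross instability, while a weak mutant band would justify measuring protein turnover.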